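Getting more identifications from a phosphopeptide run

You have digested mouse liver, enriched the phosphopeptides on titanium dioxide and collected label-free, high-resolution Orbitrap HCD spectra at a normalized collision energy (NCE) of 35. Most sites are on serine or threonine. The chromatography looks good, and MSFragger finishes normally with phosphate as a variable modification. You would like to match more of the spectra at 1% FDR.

Delete phosphate from the variable modifications and search it only in labile mode, using offsets of 0, 79.96633, 159.93266 and 239.89899 on S, T and Y. Enable delta mass localization with a −18.01056 fragment remainder.

At this energy most phosphates fall off, so your current search predicts fragments that are largely missing. A summed offset identifies even multiply phosphorylated peptides. Expect roughly a third more matches. Do not keep the variable modification alongside the offsets, because that sacrifices much of the gain. The combination only draws level near NCE 25.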